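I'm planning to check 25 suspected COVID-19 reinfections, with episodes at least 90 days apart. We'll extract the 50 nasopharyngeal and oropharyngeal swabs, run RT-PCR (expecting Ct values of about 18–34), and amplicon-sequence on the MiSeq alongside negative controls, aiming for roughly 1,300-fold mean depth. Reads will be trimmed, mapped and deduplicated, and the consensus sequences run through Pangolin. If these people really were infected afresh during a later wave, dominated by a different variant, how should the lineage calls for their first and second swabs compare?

A fresh infection brings in a virus from whatever is circulating at the time, whereas lingering RNA or a persistent infection would keep the original lineage, perhaps with some added mutations. Major variants differ at dozens of positions, so Pangolin should separate them easily given a reasonably complete genome.

The part I'd think about is the weak end of your Ct range. Above roughly Ct 30, amplicons start dropping out, and a mean depth of 1,300-fold can hide gaps. Could that erase the difference within a pair? As long as poorly covered positions are masked as N in the usual way, missing sequence mostly gives a less specific call or no call. It is unlikely to turn one variant into a confident call for another, since the distinguishing mutations are spread across many amplicons. Your negative controls will also help flag contamination, to which weak samples are most vulnerable. So you may lose a few pairs as uninformative, but the pattern in the rest should be clear.

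For pairs with two adequate genomes, expect different lineage calls: the first swab should match a lineage circulating during the first episode, and the second should belong to the later wave's dominant variant or one of its sublineages, with the occasional exception of a co-circulating lineage. That switch is strong evidence of true reinfection.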